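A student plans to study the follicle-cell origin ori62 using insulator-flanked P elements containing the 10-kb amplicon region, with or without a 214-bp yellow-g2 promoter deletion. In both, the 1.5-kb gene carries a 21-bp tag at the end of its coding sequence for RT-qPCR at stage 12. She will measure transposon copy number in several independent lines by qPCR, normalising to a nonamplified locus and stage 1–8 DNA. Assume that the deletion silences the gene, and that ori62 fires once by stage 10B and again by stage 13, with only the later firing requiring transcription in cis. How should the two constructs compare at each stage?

Each complete round of firing can double the DNA around the origin, so the comparison comes down to how many rounds each construct has completed when she collects it.

One thing to consider is whether the tag itself disturbs transcription or amplification. It adds seven codons at the end of a 1.5-kb gene, well away from the promoter, and is unlikely to interrupt anything essential. It is also in both constructs, so it cannot by itself produce a difference between them. To hide the expected difference, it would have to largely abolish transcription or late firing in the intact construct. Her stage 12 RT-qPCR and that construct's stage 13 copy number would reveal either failure.

Insertion site could also affect amplification, but the insulators should buffer this, and a position effect is unlikely to track the deletion across several independent lines. The endogenous yellow-g2 gene remains active, but it cannot rescue a requirement in cis. Her copy-number primers just need to be transposon-specific, as planned, so that the native amplicon is not counted.

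At stage 10B, the two constructs should therefore be equally amplified, at about twofold over stage 1–8 DNA in the follicle cells. At stage 12, tagged RNA should be present from the intact construct and at background from the deletion. By stage 13, the intact construct should reach about fourfold, while the deletion stays at about twofold, retaining its first round but missing the second. If she uses whole egg chambers, nurse-cell DNA will pull the stage 10B values below twofold for both constructs, so even the deletion may appear to rise a little as those cells disappear. The informative result is the intact-to-deleted ratio within each stage, which should be about one at stage 10B and about two at stage 13.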